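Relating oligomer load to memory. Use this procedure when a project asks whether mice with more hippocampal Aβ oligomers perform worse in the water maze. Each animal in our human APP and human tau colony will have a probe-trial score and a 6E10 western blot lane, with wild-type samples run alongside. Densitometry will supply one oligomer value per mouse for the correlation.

1. Measure bands individually, because a whole-lane value hides what contributed.
2. Omit anything near 55 kDa. PS19 hippocampus gives such a band without human APP. If our colony does too, a memory correlation could be wrongly credited to Aβ.
3. If that band is needed, blot matched tau-only lysate and a secondary-only duplicate. Tau binding is suspected but unproven, and mouse IgG could be responsible.
4. Confirm Aβ with an end-specific antibody, since blank controls leave APP fragments possible. Until then, correlate memory with the total that excludes the band.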